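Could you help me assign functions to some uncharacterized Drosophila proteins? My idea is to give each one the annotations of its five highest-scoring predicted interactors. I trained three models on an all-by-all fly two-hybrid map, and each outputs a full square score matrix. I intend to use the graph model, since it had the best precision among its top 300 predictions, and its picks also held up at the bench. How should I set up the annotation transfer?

Recheck the choice of model first. A protein predicted to bind itself gives you no annotation to borrow. Self-pairs are also positive far more often than other pairs, so a model that favors them can win both cross-validation and bench tests while supplying hardly any partners.

1. Count self-pairs in each top 300, and among the held-out hits and bench confirmations. If every list has few, top-300 precision will change little.

2. Drop the diagonal and training pairs from the candidates, and self-interactions from the held-out positives. Take a new top 300 per model and recompute precision and precision-recall area. Score homodimer prediction separately.

3. Compare with ranking by the product of training degrees, paying attention to poorly connected proteins, as yours may well be.

4. Split the bench results by pair type, with counts and confidence intervals. If few tests involved two different proteins, test the reranked list beside positive and random reference pairs.

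Then transfer annotations using whichever model leads off the diagonal, excluding each protein from its own row before taking five partners.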